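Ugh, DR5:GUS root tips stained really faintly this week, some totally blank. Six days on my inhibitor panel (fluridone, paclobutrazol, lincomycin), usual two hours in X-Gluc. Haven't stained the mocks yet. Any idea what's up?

My first bet is the staining, since three drugs with different targets all gave weak signal and the DR5 tip maximum is normally hard to abolish. Six days of treatment could also have run the meristems down, so stain the mocks now. Split them between this week's solution and a fresh mix, with some treated roots in the fresh mix too, for your usual two hours.

1. If mocks stain only in the fresh mix, the X-Gluc or buffer was bad. Use 1 mM X-Gluc, freshly dissolved in DMF, in 100 mM sodium phosphate at pH 7, with 10 mM EDTA, 0.1% Triton X-100 and 0.5 mM each of ferricyanide and ferrocyanide. Keep stock aliquots dark at −20 °C.

2. If mocks stain in both and treated roots stay faint, it's the treatment. Short roots with shrunken meristems and hairs close to the tip suggest general growth arrest, so don't read it as a specific auxin effect yet. Transfer untreated five-day seedlings for 24 to 48 hours at your current dose, a third and a tenth, marking the tips to track growth. For fluridone, also stain alongside mocks at about eight hours, because tip DR5 activity can rise soon after transfer and only fall below mock around day six. You can also give treated and mock roots 1 µM IAA for four to six hours before staining. Strong blue means the tissue can still respond, while a blank suggests damage or blocked signalling. Propidium iodide will reveal dead cells.

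3. If mocks are faint in both, check the procedure and the seed. Confirm 37 °C and fully submerged roots, and replace any aldehyde prefix, which can inactivate GUS, with twenty minutes in ice-cold 90% acetone followed by a buffer rinse. A new seed batch could be segregating or silenced, so compare an older one. If a trusted GUS line also fails, replace the X-Gluc powder.

If this week's roots haven't been fixed or cleared in ethanol, try them overnight in fresh solution. That can reveal residual activity, though you can't compare the intensity with a two-hour stain.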